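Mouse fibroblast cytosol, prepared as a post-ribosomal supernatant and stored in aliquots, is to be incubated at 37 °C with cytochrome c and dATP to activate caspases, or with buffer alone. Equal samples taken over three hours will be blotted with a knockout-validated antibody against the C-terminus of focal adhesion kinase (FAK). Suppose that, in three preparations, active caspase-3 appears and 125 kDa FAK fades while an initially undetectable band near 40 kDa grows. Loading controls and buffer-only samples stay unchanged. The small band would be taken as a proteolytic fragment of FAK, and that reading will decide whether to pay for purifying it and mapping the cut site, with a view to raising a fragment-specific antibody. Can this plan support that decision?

The main question is whether anything other than cleavage could produce a growing 40 kDa band recognized by this antibody. There is a natural candidate, because the FAK gene also encodes FRNK, a separately expressed C-terminal protein of about that size. A C-terminal antibody would recognize it, and knockout validation would not necessarily distinguish it from a fragment. In intact cells, its induction could mimic your result. Your reaction, however, is a post-ribosomal supernatant, without nuclei or ribosomes to make new protein. Any FRNK already there should be visible at the start and in the buffer-only samples.

Could existing material simply become visible? There are no cells or organelles to release it, and you are comparing equal samples of the same extract. A change in phosphorylation might alter antibody recognition of a pre-existing small protein, but that would need a separate explanation for the simultaneous loss of full-length FAK, whereas cleavage explains both.

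Cross-reaction with something you add is also a poor fit. Cytochrome c is about 12 kDa and is present from the start. An unrelated caspase product could conceivably expose a cross-reacting epitope, but the antibody's validation and the reciprocal loss of FAK make that remote, and the purification you are considering would itself reveal the band's identity.

Spontaneous decay at 37 °C is covered by the unchanged buffer-only samples, uneven sampling by the loading controls, and a peculiar batch by the three preparations. The experiment does not show that caspase-3 itself makes the cut, since another caspase or a downstream protease could be responsible. Your decision only requires the band to be a proteolytic fragment of FAK, though, and mapping the site does not depend on knowing the enzyme.

Yes, the plan can support that decision. If you see the pattern you describe, it is reasonable to read the band as a C-terminal FAK fragment and pay to purify it and map the cut.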